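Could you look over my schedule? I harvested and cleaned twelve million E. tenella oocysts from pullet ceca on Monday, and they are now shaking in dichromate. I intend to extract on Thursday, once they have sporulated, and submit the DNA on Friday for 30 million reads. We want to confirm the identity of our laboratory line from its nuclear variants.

Move the extraction to five weeks after harvest. Thursday's DNA could give very few parasite reads. Aging can lift nuclear coverage around fortyfold over fresh material, and little of that extra depth has arrived when sporulation finishes. The likely reason is slow decay of chicken and bacterial DNA. Organelles will account for only about 6% of parasite DNA, so they are no reason to hurry.

On Thursday, just confirm roughly 90% sporulation. Leave the suspension shaking in 2% potassium dichromate at about 21°C, and keep it out of the freezer. If pressed, expect about two-thirds of the coverage at 16 days.

Then wash, optionally bleach, and disrupt with 0.5 mm glass beads, beginning with three 30-second bursts. Your oocysts hold about 6 µg, so extracting far more suggests contamination. Budget on somewhat under 20×, and check the mapped fraction with a shallow pilot.

Five weeks is a thinly supported guide. You can refine it by running qPCR on weekly aliquots until parasite nuclear copies per nanogram flatten out.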